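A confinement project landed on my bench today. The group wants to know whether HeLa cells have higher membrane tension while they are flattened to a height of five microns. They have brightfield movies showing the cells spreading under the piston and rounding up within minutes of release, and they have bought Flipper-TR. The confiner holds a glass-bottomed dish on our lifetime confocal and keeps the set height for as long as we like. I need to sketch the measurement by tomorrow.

The quick rebound makes me ask whether I can collect photons before the state disappears. If these cells were leaving a device and recovering on their way to the microscope, I would stain them alive, fix them straight after the squeeze, and check the result against an identically fixed osmotic pair. But this confiner holds them flat over the objective throughout acquisition. Nothing is lost in transit, so ordinary live imaging is right. Fixing would only add uncertainty about how much signal remained.

I'll label with 1 µM probe for 40 minutes at 37 °C, then record the same cells before lowering the piston, at set times under it, and after release. Temperature and laser power will stay constant, and I'll refocus on the equator each time. An unconfined dish on the same schedule will show any drift.

Then I'll fit two exponentials, take whichever component supplies most photons, and calculate each cell's change from its starting value. A rise under confinement would be consistent with increased tension.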